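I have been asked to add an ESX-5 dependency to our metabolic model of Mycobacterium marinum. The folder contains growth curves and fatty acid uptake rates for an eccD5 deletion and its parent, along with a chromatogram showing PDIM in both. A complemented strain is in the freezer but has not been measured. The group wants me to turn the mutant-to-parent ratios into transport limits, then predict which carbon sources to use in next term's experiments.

First I need ampicillin sensitivity measured side by side in the parent, the deletion and that frozen complemented strain. My ratios assume that only eccD5 differs. Yet this gene is normally essential and becomes dispensable when the outer membrane leaks, so recovering the deletion may have selected a second defect. The chromatogram cannot reassure me, since cells can leak while making PDIM.

I will request triplicate lawns with discs holding 200 µg ampicillin and 25 µg clavulanic acid to block the beta-lactamase. I can compare the cleared areas against replicate scatter and, ideally, a known leaky strain.

If both derivatives are hypersensitive, I must check that complementation restored PE_PGRS secretion. If it did, the background is the likely culprit. Nutrients could then be slipping through, and my model would understate the need for ESX-5. I would measure uptake in the complemented strain, use only differences that it reverses, and label the predictions as specific to that background.

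If all three match, I will confirm the deletion before fitting anything. Hypersensitivity in the deletion alone would, unexpectedly, implicate eccD5 itself.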